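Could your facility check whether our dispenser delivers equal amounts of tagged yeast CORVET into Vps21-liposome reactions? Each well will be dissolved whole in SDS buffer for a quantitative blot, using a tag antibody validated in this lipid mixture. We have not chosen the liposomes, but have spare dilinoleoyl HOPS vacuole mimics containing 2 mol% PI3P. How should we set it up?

Lipid interference with blotting is the usual concern, but your validation answers that. A recipe borrowed from another complex raises a subtler one, since a dose adequate for one responder may leave another at background. Guidance-protein stripes that repel some neurons, for example, can be too weak to affect others visibly.

Yeast CORVET will indeed tether poorly here, because it needs about 10 mol% PI3P, replacing PC in the full dilinoleoyl background. But you are dissolving everything, and each well holds the same total protein whether or not its liposomes cluster. Use the spare 2 mol% stock, dispense replicate wells, and send them with a CORVET dilution series so that we can quantify within the blot's linear range.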